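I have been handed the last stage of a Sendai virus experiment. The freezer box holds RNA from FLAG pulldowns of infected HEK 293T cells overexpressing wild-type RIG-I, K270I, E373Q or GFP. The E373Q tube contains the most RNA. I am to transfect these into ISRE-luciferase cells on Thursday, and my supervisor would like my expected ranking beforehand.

My first impulse is to divide wild-type activity by the excess yield, but that assumes E373Q still caught its full share of viral RNA. Why would it? It cannot hydrolyze ATP to get off host duplexes, and ribosomes are everywhere. It probably carries rRNA in place of viral RNA, and my reporter cells will ignore that cargo.

So I predict that wild type will be clearly active and E373Q will sit down near GFP. K270I should resemble wild type, since its ATP-binding defect prevents signaling but spares recovery of stimulatory RNA.

I will transfect 250 ng per well in 24-well plates, alongside serial dilutions of wild-type RNA. After subtracting background, I will convert signals to relative activity per mass and multiply by relative RNA yield per recovered protein. Simple dilution would give about one. I expect far less, possibly just an upper bound.

The competition explanation is indirect, so I will save RNA for Sendai RT-qPCR on inputs and pulldowns, in case E373Q simply suppressed infection. A well with both preparations mixed will check for inhibition.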